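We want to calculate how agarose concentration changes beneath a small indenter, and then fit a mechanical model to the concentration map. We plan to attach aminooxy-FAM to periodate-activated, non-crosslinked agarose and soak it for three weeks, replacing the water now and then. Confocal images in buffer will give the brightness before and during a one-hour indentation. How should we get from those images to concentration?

Purify the agarose with DMSO and acetone, and confirm that its dye is immobile before taking brightness ratios. The need follows from what a pixel measures.

After background subtraction, brightness is I = kc + u, where c is agarose concentration, k is anchored fluorescence per unit concentration, and u is fluorescence from unbound dye. Dividing by the starting image gives

I/I₀ = (1 − f)(c/c₀) + f(u/u₀),

where f is the initial mobile share of the signal. Unbound dye need not follow the network, so you can rely on I/I₀ = c/c₀ only when f is negligible. If u stays constant, for example, the concentration change is underestimated by the fraction f.

Your soak doesn't ensure a small f. Roughly a fifth of the signal can remain mobile after three weeks, although the evidence for that figure is thin. Faint wash water tells you only that little is leaving.

To remove u, rinse 150 mg of agarose with about 100 mL water, 150 mL acetone and 5 mL DMSO. Allow 90 minutes for dissolution in 20 mL DMSO, and precipitate with acetone. Follow a rinse of about 100 mL acetone with an overnight soak in 200 mL. Finish with rinses of 50 mL water and 100 mL acetone and two days of air-drying in darkness. Keep every step, since their relative importance isn't established.

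To check your own material, use the fact that only mobile dye can refill a photobleached region. Under your buffer, bleach three 10 µm spots in a recast 1.5% gel, about 100 µm from the glass. Record each for 500 seconds, extending one for up to two hours. A gel with added free dye must recover under matching settings. If your sample also recovers, try another purification cycle first. If it bleaches well and stays dark, use c = c₀I/I₀ and fit the model.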